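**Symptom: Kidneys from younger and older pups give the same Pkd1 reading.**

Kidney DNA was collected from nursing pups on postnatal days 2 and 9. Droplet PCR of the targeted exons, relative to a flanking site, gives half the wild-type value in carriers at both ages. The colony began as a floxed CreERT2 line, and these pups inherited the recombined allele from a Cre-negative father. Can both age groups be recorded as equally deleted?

Yes. Age becomes a concern when pups must delete a floxed gene themselves after receiving tamoxifen through milk. Measured kidney deletion can then drop tenfold or more with later dosing, so each induction day needs its own measurement.

These pups inherited a finished deletion. Every cell has lacked one copy since conception, and half the wild-type value is the expected reading at any age.

**Action:** Check the wild-type and no-template controls as usual. Score normalized ratios near 0.5 as heterozygous and those near 1 as wild type, then proceed with both groups.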